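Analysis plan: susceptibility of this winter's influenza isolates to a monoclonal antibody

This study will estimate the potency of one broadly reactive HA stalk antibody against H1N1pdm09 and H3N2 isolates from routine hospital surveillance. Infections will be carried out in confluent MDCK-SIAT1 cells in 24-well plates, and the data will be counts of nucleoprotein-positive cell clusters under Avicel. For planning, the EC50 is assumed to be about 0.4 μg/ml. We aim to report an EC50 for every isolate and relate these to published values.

Antibody exposure. All primary estimates will come from wells with antibody in the overlay at its full final concentration. Cluster formation requires spread as well as entry, and a stalk antibody may act largely on spread. Confining it to the inoculum could overstate EC50s by around an order of magnitude and make susceptible isolates appear resistant.

Format check. Representative isolates of each subtype will first be tested side by side, at least in triplicate, under three schedules. Continuous exposure will cover preincubation, adsorption and overlay. Overlay-only exposure will begin after adsorption. Washout exposure will end after adsorption. This check is needed because support for omitting preincubation extends to only one antibody and cell line, and the mechanism is inferred.

Data collection. Virus sufficient for 30 to 60 foci per untreated well will be adsorbed for one hour at 37°C and replaced with 0.5% Avicel overlay. Eight threefold dilutions will span 20 to about 0.009 μg/ml, with the washout series extended to 40 μg/ml. Plates will be fixed and stained at 18 hours.

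Outcome. A focus is defined in advance as at least five clustered infected cells. Smaller groups and isolated cells will be excluded, so that infections arrested after entry register as inhibited.

Estimation. Percent inhibition will equal 100 × (1 − treated foci / untreated foci) and will be fitted against log concentration. Curves that never reach half inhibition will be reported as having an EC50 above the highest concentration tested.

Decision rule. Each EC50 will be divided by the continuous value for the same isolate. If overlay-only ratios lie within replicate variation of one for both subtypes, the remaining isolates will be tested without preincubation. Otherwise, all will receive continuous exposure. A high washout ratio will be interpreted as dependence on antibody during replication.

Reporting. Every estimate will be accompanied by its exposure schedule and focus definition, and comparisons with published values will take both into account. Claims about entry specifically would require a separate single-cycle assay with preincubation.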